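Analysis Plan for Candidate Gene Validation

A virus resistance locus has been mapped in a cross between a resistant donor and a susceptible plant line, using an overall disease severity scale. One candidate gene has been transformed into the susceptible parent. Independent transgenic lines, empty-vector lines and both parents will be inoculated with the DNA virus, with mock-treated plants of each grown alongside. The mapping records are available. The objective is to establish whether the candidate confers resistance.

Each symptom will be a separate outcome, judged against susceptible controls. Donor-like health will not be required. A single gene can reduce virus tenfold or more and suppress one symptom while leaving another nearly intact, and that remaining symptom would dominate the mapping scale. Because evidence for this pattern comes from one gene, host and virus, we will identify the responsive symptom from our own data.

1. We will review the mapping records. Resistant-locus homozygotes that are sicker than the donor predict incomplete protection, and intermediate heterozygotes suggest a dosage effect.

2. A blinded observer will assess at least ten plants per line against mocks of that line. Each prominent symptom will receive 1 if absent, 2 if faint, 3 if clear on at least two leaves, 4 if widespread or 5 if severe throughout. We will take neither a sum nor a maximum.

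3. Scoring will occur at 10, 14 and 28 days, adjusted to disease progress in controls, because differences can be temporary.

4. Each line will be compared with empty-vector controls by a Mann–Whitney test for each symptom and date, with Holm correction.

5. Viral DNA in young tissue will be measured by qPCR. Fold reduction will equal control load divided by line load, and each symptom will be plotted against load.

6. We will conclude resistance if independent lines reproducibly show less virus and a reduction in at least one symptom. Persistent symptoms will be reported as incomplete protection. Milder symptoms with unchanged load will suggest tolerance. Any symptom selected after viewing the data will be specified before the repeat.

7. Positive results obtained by Agrobacterium inoculation will be confirmed with a bacteria-free method to exclude obstructed delivery. Before accepting a negative result, we will check the splice isoform and protein accumulation.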